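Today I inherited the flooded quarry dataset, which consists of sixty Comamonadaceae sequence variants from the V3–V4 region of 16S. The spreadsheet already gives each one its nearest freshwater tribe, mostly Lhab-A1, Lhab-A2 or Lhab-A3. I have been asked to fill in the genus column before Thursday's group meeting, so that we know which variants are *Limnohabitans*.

I could simply expand "Lhab", but that assumes the references were grouped correctly. With genera this close, a few misplaced gaps could create a tribe, and Lhab-A2 seems to combine *Limnohabitans* with *Polaromonas* relatives. Trying another tree program would only reuse those gaps.

So the references need realigning too. I'll pull sequences spanning each tribe, plus nearly complete genes from cultures of all the surrounding genera, including *Limnohabitans*, *Polaromonas*, *Rhodoferax* and *Curvibacter*. A misplaced reference can't join a genus I left out. Then I'll degap everything, run MAFFT with my variants included, choose a model and infer likelihood and Bayesian trees.

Will the groups survive shortening? I'll compare full-length and V3–V4 versions, alongside trees from the old alignment. Wherever a tribe breaks apart, I need to know which piece holds my variants.

I'll also inspect any probe sites covered. Within Lhab-A2, having both R-BT065 and Rho-BAL47 supports *Limnohabitans*, but I mustn't reject Lhab-A3 for lacking R-BT065, which is normal there.

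Anything unstable or contradictory gets only its family and tribe on Thursday.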